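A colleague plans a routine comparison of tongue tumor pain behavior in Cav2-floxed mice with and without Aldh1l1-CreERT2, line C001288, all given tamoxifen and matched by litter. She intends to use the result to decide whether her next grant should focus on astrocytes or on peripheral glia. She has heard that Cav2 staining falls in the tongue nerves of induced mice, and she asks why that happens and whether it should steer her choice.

Her controls are right, but this comparison cannot choose her grant's focus. The drop probably reflects recombination in Schwann cells, since Aldh1l1 colocalizes with their marker S100 in mouse tongue tumor tissue. It could also follow indirectly if deletion in other glia leaves tumors smaller or nerves sparser. Under either explanation, dimmer nerves do not identify the cells that alter pain behavior.

She should treat the nerves as affected, credit any behavioral difference to Aldh1l1-expressing cells together, and propose trying a more selective driver or local manipulation before committing to one population.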